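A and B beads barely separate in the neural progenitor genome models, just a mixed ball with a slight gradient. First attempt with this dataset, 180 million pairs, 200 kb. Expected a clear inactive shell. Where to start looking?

Start with the input's compartment signal and your trans contact cutoff, since 180 million valid pairs should be ample for compartments at 200 kb. Make a saddle plot and compare each chromosome's first eigenvector with GC content.

- If signs are inconsistent or the eigenvector follows chromosome arms, your labels are scrambled. Pick the right component, orient it by GC and recolour the existing models.
- If the checkerboard is weak, check usable depth, random ligation and mitotic contamination. Refilter or use the cleanest replicate.
- If the input is strong but the modelled saddle is weak, include lower probability long range and especially trans contacts, and optimise longer. Rare trans contacts collectively position chromosomes, so cutoffs near 0.01 weaken segregation. Step down to about 0.002 for 1,000 structures. That may admit noise, so check against DamID or imaging.
- If both are strong, check nuclear size. Contacts alone may not put B outside, so add lamina restraints, ideally from progenitor DamID.

Failing that, run GM12878 at matched depth to separate data from pipeline problems.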